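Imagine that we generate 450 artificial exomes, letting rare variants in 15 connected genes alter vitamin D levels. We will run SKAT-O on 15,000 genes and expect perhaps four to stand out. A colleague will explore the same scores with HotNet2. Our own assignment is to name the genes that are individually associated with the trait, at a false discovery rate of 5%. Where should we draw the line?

In a small rare-variant cohort, causal genes often rank highly and still miss significance. That matters when you choose genes to heat in HotNet2. For simulations of this sort, a 5% false discovery rate loses sensitivity or leaves the program without enough input. Our colleague should therefore heat genes below a rate of 0.5, or the top 20 if fewer pass.

But look at our assignment. We are naming individually associated genes. Our list is itself the claim, and no network step will filter it afterward. However heat behaves in our colleague's analysis, it cannot change the evidence from a single-gene test. The conventional strict threshold is right for us, so let's apply the Benjamini–Hochberg procedure.

First, inspect a quantile–quantile plot to see that the bulk of the p-values show no inflation. Correction for multiple testing assumes that the tests themselves are valid.

Second, order all 15,000 p-values from smallest to largest, and call each one's position i. Include every tested gene, since correcting only the promising ones would understate how widely we searched.

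Third, compare each p-value with 0.05 times i divided by 15,000. For the first gene, that boundary is about 3.3 in a million. For the fourth, it is about 13 in a million.

Fourth, find the largest i whose p-value is at or below its boundary. Declare that gene and all those ahead of it associated. If no position qualifies, declare none.

Finally, give the raw and adjusted p-values, and explain that low power leaves the other genes unresolved.

Would it bother us to finish with just four names? It shouldn't. The minimum of 20 belongs to a piece of network software, and adding sixteen genes to our list would mean making sixteen claims that fail our stated standard. We draw the line at a 5% false discovery rate and report whatever passes.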